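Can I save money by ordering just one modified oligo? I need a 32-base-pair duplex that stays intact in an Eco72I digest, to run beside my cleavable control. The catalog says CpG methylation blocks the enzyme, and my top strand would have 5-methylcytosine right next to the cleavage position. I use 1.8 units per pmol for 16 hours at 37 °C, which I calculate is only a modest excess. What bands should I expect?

Expect both intact DNA and substantial product bands, with very roughly half cut. Methylating only the bottom strand also gives partial cutting. Neither the methyl group's position nor your unit calculation guarantees protection, so buy both modified strands for a resistant control.

That half is a thinly supported estimate, so check your own duplex. Anneal the plain and methylated strands in all four pairings and digest them side by side. The plain pair should be completely cut, the doubly methylated pair should survive, and the mixed pairs will show how much one methyl group protects.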